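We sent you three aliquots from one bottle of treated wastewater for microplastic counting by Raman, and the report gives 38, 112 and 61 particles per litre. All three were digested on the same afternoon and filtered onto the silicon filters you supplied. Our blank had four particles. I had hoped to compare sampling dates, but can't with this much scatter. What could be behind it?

The likeliest cause is uneven splitting of the bottle, since particles float, settle and clump within minutes. Your blank of four makes general contamination unlikely, provided it represents a similar volume. Check these in order, starting with the raw counts in the report:

1. The aliquots may have differed. An excess of buoyant polyethylene and polypropylene in the first pour, or dense PET in the last, points to this. Process whole bottles and rinse their walls onto the filter.

2. Too few particles may have been counted. With 100 mL aliquots, your figures would represent about 4, 11 and 6 particles, which chance alone explains and which makes the blank significant. With a full litre counted each time, chance cannot explain the spread. Aim for 100 particles per sample, giving about 10% counting uncertainty.

3. The filters may have been read unevenly. Scanning only part of a patchy deposit magnifies errors, and digestion residue can hide particles. Ask us to check the images and rescan the whole filters, which needs no new sample.

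Next time, send three separate bottles of about 2 litres per date, plus a field blank, ideally using 24-hour composites. If the scatter persists, add replicates and compare date averages. For now, report about 70 per litre with a standard deviation of 38, and treat twofold differences between dates as unresolved.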